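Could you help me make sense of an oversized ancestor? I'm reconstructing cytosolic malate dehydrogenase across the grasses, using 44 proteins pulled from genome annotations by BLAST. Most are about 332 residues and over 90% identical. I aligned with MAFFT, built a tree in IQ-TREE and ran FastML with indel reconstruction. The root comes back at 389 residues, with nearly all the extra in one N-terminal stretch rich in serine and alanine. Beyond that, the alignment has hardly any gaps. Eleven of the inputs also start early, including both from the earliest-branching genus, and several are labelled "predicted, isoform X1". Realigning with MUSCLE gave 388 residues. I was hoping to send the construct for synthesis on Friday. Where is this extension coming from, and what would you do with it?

The extension almost certainly comes from the eleven early-starting gene models. Automated annotation often picks the furthest upstream in-frame start or an alternative first exon, and GC-rich grass 5' UTRs readily translate into serine and alanine. Because both sequences from your earliest-branching genus are long, the extension occurs on both sides of the root and FastML keeps it. Changing aligner can't fix that.

That composition also suggests a transit peptide, but organellar paralogues would be far more divergent. If the eleven have cores around 90% identical to the rest, you can dismiss those. A real targeted isoform remains possible, so run them through TargetP.

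The quickest check is whether each has a methionine aligned with the usual start, preceded by poorly conserved sequence. Then look for a roughly 332-residue isoform at the same locus, ideally with transcript support. The X1 label doesn't mean it is the main product.

I'd substitute those shorter isoforms, or trim to the shared methionine, keep one protein per gene, and rerun the alignment, tree and FastML. Expect about 332 residues with an essentially unchanged core. If so, order that on Friday and record the trimming in your methods. Even if some extensions prove real, the short form is the one you want for the cytosolic enzyme.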